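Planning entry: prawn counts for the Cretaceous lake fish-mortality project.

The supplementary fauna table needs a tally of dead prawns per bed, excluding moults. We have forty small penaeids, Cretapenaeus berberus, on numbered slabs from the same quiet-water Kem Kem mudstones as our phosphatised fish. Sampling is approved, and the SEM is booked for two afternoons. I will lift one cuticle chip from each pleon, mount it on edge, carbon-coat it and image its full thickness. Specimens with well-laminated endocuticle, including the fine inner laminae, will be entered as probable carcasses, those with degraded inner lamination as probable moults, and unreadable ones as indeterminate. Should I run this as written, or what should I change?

Nothing in the plan establishes that a moult of this species lacks fine inner laminae. Decapods do resorb cuticle before shedding, but the visible signature comes from thick-shelled lobsters. Would a thin, lightly calcified prawn remove enough to show? If it did not, shed skins would enter the table as deaths.

Principles leave that open. The answer comes only from experimental findings on these fossils: their moults can be as well laminated as carcasses, fine inner layers included. The evidence is slim and the cause unknown. Imaging chips from independently identified moults and carcasses would expose the overlap.

The phosphatised fish suggest a better criterion. Early phosphate can preserve muscle, which fills a prawn's pleon and leaves with the animal at moulting. Shedding also tends to remove the carapace while the remainder stays joined, a pattern quiet water should preserve.

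Drop lamination, which risks inflating the count, and inspect all forty specimens whole. Enter those with muscle as carcasses. Provided muscle is routinely preserved in those beds, enter well-exposed empty bodies as moults, most confidently where only the carapace is missing. Leave the rest indeterminate.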